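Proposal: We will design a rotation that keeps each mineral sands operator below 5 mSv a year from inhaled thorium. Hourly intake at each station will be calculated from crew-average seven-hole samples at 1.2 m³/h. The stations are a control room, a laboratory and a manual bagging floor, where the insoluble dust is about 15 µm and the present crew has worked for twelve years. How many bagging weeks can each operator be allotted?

Review: This schedule would fill an allowance using a rate that has never been compared with what people actually take in. When a limit is divided by an indirectly estimated rate, any understatement becomes extra permitted exposure, while the records still show compliance.

Bagging is where I expect that to happen. The sampler undercollects large particles, lifting increases breathing, and the crew average conceals its dustiest member. You would allot too many weeks.

Before fixing the rota, check the present baggers' air estimates by bioassay. Mineral sands intakes derived that way can be three to four times higher, probably in part from these biases, but simply quartering the weeks would misuse a ratio that may not hold here. If predicted signals are detectable, obtain repeated 24-hour urine ICP-MS results, subtract unexposed controls' background, and compare modelled intakes with the same twelve years of air estimates. Investigate persistent differences. Then calculate the weeks using a sampler validated at 15 µm, repeated individual samples and 1.7 m³/h for bagging.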